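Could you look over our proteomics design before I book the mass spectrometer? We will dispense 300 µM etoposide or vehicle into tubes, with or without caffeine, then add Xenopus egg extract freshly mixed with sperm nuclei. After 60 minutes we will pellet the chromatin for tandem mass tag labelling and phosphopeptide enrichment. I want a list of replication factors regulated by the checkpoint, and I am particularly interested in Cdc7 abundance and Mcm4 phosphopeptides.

Leave etoposide out until nuclei have visibly formed, roughly 30 minutes after mixing. Preloading it traps topoisomerase II on decondensing sperm, producing undersized nuclei with less Cdc7 regardless of checkpoint activity. That would put a false hit on your list.

Even caffeine-reversible losses of Mcm4 phosphopeptides could mislead you. Cdc7 is ordinarily in excess, so checkpoint-driven dephosphorylation probably wins only after this accidental depletion.

Other groups' findings are mixed, so first pilot early and late dosing, each with and without caffeine. Check nuclear size, Cdc7 and checkpoint activation before labelling anything.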